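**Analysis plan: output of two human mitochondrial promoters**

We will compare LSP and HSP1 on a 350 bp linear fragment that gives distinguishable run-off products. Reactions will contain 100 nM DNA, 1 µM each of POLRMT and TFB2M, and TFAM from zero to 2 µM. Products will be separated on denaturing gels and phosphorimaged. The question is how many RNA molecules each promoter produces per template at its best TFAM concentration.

The first three bases of the LSP transcript are identical, which makes primer choice decisive. We will use the homopolymeric +1 to +3 RNA trinucleotide, radiolabeled on its 5′ phosphate, which works at both promoters. At LSP, a conventional dinucleotide slips or is diverted into a dead-end trimer. A trimer ending on the first different base, +4, appears more secure but primes badly. Either could make inefficient priming pass for a weak promoter.

The size of that bias is unknown, so quantification will follow three checks. We require no ladder with the repeated nucleotide alone, efficient single addition with the +4 nucleotide alone, and correctly sized run-offs with all NTPs.

Primer will be saturating and in excess over product, and time points will lie in the linear range. Each band's fraction of lane counts, including unextended primer, will be multiplied by total primer concentration and divided by 100 nM. We will report this as primed transcripts per template at each promoter's own TFAM optimum. The fragment will retain about 115 bp upstream and at least 95 bp downstream of HSP1 to avoid understating its activation.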